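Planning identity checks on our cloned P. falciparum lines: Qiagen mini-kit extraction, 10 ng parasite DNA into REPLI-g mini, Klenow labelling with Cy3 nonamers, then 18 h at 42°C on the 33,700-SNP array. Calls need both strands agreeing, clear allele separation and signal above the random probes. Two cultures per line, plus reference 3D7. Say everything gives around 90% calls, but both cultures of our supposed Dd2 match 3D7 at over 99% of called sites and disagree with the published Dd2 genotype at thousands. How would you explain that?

Let's put numbers up first. A 90% call rate gives us about 30,000 sites, with fewer than roughly 300 differing from 3D7, against thousands differing from Dd2.

Could amplification do that? REPLI-g uses a proofreading polymerase, and 10 ng is roughly 400,000 parasite genomes, so copying errors are rare and scattered. Uneven amplification of this AT-rich genome could lose calls, but these clones are haploid, so there is no second allele to drop out. Neither process would turn thousands of Dd2 alleles specifically into 3D7 alleles in both cultures.

Could weak probes default to the reference? We require signal above background, allele separation and strand agreement, so weak sites should become no-calls, and our call rate matches the reference's. A substantial mixture would likewise blur the distinguishing sites.

So our supposed Dd2 is almost certainly 3D7, or its near-identical parent NF54, through mislabelling or contamination and overgrowth. Both cultures agreeing points to their shared stock. We should set that stock aside, type fresh, unamplified DNA at pfcrt codon 76 (threonine in Dd2, lysine in 3D7) to exclude a tube swap, and restart from an authenticated Dd2 vial, reviewing any results obtained with the suspect line.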